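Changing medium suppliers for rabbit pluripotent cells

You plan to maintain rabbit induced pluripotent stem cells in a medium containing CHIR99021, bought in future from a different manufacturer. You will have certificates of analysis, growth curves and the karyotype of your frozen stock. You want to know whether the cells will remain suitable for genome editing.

Approving the replacement on purity and growth leaves chromosome changes unseen. In rat ES cells, another CHIR99021 source can make half or more aneuploid within a few passages despite passing both checks. The effect isn't established in rabbit cells, so test yours.

Grow one unexposed, karyotyped vial as two cultures, one per product, at your normal dose for at least three passages. Score about 55 metaphases apiece. Retain the proven product until the replacement gives adequate euploidy, with a 95% confidence interval on the difference that excludes an unacceptable decline.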